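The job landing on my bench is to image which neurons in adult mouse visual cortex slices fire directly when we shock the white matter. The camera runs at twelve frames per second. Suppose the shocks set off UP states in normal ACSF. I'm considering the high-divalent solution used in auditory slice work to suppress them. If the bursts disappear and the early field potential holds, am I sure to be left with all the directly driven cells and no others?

At this frame rate, a direct spike and a network-driven spike look alike, and a recurrent circuit need not offer any current that produces only direct ones. If I leave the bursts in, I'll count their recruits as targets. But no, suppression isn't sure to work. It can make direct firing less likely, perhaps in some cell types especially, and a surviving field potential shows only that synaptic input remains. White matter shocks can also fire cortical cells antidromically.

Could I just stimulate less? In young mouse auditory thalamocortical slices, UP states can begin below the current for detectable short-latency spikes. That comes from limited evidence in different tissue, so here it's a possibility I have to check.

I'll therefore run about 10–150 μA in normal ACSF first, keeping separate scores for stimulus-locked spikes and UP states in layers 4 and 5. Reliable early firing that tops out below the burst threshold would let me leave the bath alone.

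Without such a window, I'll monitor layer 5 multiunit activity and look for a current where four pulses at 40 Hz trigger UP states on successive trials in normal ACSF but fail to in high divalents. I won't assume the auditory range of 50–100 μA transfers. The solution needs 4 mM Ca²⁺ and 4.2 mM Mg²⁺, with chloride salts replacing phosphates and sulfates, and 40 μM APV is another option. I'll image after confirming that bursts are abolished and the early field potential is retained. The count can shrink five- to tenfold, although my tissue may behave differently.

Then I'll patch a sample, starting from cutoffs of 5 ms for EPSP latency, 10 ms for spike latency and 1 ms for jitter, with leeway for late-spiking Martinotti-like cells. Any cell still firing in 10 μM CNQX plus 40 μM APV comes off the list.

Since I care about completeness, I'll also keep on-cell recordings from a few direct responders through the solution change. Dropouts would show that I'm missing cells, while a few survivors wouldn't prove I have them all. I'll promise only an enriched, possibly biased subset.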